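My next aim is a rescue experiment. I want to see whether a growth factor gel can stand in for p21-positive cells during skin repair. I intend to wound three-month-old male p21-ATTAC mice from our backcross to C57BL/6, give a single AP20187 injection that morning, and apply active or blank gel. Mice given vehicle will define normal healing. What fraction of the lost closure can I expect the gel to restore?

I may have no lost closure to restore. Our backcross produces heterozygous carriers, and in young males a single 2 mg/kg dose before wounding significantly delays early closure only in homozygotes. Dividing the gel's benefit by a deficit near zero would give me a meaningless fraction. Shifting the injection to day 3 is no answer, as that has no significant effect through day 6.

Since labs disagree in their findings, I'll look for the deficit here before adding gel. I'll give that dose or vehicle intraperitoneally 3 hours before wounding and follow days 1–3, comparing the effect directly with any homozygotes I can obtain. Another full-sized cohort will supply p21 staining 24 hours after dosing, with dermis and epidermis scored apart.

A heterozygote null might mean too little caspase or just chance in small groups, so the counts will guide me. Clear, comparable dermal depletion means I keep the backcross. Poor depletion means I try homozygotes and switch if they clear substantially more. I'll order the gel once I have both depletion and a measurable delay.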